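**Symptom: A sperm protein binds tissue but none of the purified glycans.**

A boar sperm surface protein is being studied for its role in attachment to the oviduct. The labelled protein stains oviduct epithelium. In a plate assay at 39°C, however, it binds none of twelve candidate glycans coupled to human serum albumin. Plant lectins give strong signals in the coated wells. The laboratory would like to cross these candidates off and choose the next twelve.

**Diagnosis:** All twelve candidates share one carrier, so they may also share an unsuitable presentation. Spacer, core sugars, density and adsorption vary between conjugates, and a protein can miss a glycan on one backbone while recognizing it on another. The plant lectins establish that sugar is in the well without establishing that the sperm protein can get at it. Keep all twelve on the list for now.

**Procedure:**

1. Pair each albumin conjugate with its polyacrylamide counterpart, and include both unmodified carriers. Mark candidates for which no pair exists.
2. Write down the complete structure, spacer and loading of every product. Prefer epitopes that retain their precursor chain, which the protein may need.
3. Coat both versions in neighbouring wells at roughly 10 µg/ml and verify the coating. Apply a dilution series of protein, deduct the appropriate carrier background and compare sugars only on the same backbone.
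4. Incubate duplicate plates at 39°C and 4°C. Cooling can expose weak binding.
5. Follow up the tissue staining with cells transfected with the relevant glycosyltransferases, using empty-vector cells for comparison. Their mixed glycans can corroborate a ligand but cannot prove its identity.
6. Challenge any positive by first mixing the protein with soluble conjugate, from about 400 µg/ml, with an inactive conjugate as control. Alternatively, remove the key sugar enzymatically and confirm that it is gone.

**Interpretation:** Accept a specific, reproducible signal on either backbone, naming the carrier and temperature. When only one works, present both values separately and describe the binding as presentation-dependent. Cross a candidate off only after both forms fail at both temperatures with sound controls. It stays unresolved if it was tested in one form or the cells contradict the plate.

Carrier dependence rests on little direct evidence, and poor access is only a suspected explanation. The paired plates will show whether changing the carrier matters here.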